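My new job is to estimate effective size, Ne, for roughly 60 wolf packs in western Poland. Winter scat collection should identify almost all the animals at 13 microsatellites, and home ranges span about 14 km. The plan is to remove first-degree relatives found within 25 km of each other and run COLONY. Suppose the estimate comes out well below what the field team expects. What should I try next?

The tempting move is to clean harder. But my exclusion rule already covers more ground than the family groups it's meant for, and there's hardly an animal outside its grasp. Once a correction outgrows the nuisance, it edits the real structure of the data too, and predictions that hold everything else constant stop being dependable.

My prediction would be that leftover siblings depress Ne, so that a wider radius must lift it. With near-complete wolf samples the reverse can happen, and a 25 km rule can give a figure a third or more below a 10 km rule. The evidence is limited and the reason untested. Perhaps related breeders in adjoining territories get removed, or perhaps estimates from small marker panels shrink with the sample. I could end up blaming the wolves for a shortfall that my own setting produced.

The next thing to try is therefore a narrower distance, matched to a home range. I'll return to the full genotype list and thin at 10 and 15 km, keeping the relatedness threshold and mating system fixed. I'll record how many animals survive each rule. Then I'll randomly cut the 10 km set down to the size of the 25 km set. If sample size alone is responsible, those subsamples should give similarly low values.

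To choose a distance, I need demography. Without lifetime breeding records, the pack count is a rough stand-in for Ne in European wolves, so I'll favour the territory-scale cutoff that lands near 60 and show the others alongside it.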